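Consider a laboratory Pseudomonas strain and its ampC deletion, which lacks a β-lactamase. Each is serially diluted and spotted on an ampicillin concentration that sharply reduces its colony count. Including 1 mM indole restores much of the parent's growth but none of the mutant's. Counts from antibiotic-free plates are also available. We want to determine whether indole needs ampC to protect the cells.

Counts reflect both compounds, so define S(i) as the count with ampicillin divided by that without, at indole concentration i. Protection is then P(i) = log10[S(i)/S(0)]. Mutation can slide this curve along the concentration axis, so P(1) = 0 does not imply zero everywhere.

Hence, keeping inhibition matched, measure 0, 0.1, 0.25, 0.5 and 1 mM in separate enclosures, extending to 0.05 and a tolerated 2 mM if necessary. Existing evidence is too qualitative to predict the shift. Reproducibly positive P anywhere refutes strict requirement. Only a flat curve, restored by complementation, supports requirement within that range.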